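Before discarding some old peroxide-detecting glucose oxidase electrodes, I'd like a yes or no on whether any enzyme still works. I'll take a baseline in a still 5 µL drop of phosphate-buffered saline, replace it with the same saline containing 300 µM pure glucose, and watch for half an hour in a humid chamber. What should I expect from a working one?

Most people would worry about oxidisable contaminants such as ascorbate, but your solutions contain none. The lack of flow is more interesting, because a sensor that detects its own reaction product can overread when nothing carries that product off. In uptake measurements, peroxide collecting in the drop can keep the current high while glucose falls.

That may well happen in your drop too. However, you are asking only whether the enzyme works, and any peroxide that collects was made by working enzyme. Accumulation can enlarge a true response, but it can't give one to a dead coating.

Expect a working electrode to rise above its baseline, possibly without settling. Run the test as planned, and score a clear, sustained rise as a yes.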